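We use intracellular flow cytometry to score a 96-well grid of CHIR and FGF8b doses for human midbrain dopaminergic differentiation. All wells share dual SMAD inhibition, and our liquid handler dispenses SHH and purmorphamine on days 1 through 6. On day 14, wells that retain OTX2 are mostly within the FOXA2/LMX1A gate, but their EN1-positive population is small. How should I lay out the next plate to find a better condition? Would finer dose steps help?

Add purmorphamine duration as a factor first. Every well loses it after day 6, so your grid cannot reveal whether that is limiting EN1. A full FOXA2/LMX1A gate offers no reassurance, because continued Hedgehog stimulation can recruit many more EN1-positive cells without changing that gate.

Duplicate your best conditions, extend only purmorphamine through day 14, and harvest together. Rank them by EN1/LMX1A double-positive events among all viable single cells, requiring preserved FOXA2 and OTX2. This effect has had little replication, so confirm it across three or more independent differentiations.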